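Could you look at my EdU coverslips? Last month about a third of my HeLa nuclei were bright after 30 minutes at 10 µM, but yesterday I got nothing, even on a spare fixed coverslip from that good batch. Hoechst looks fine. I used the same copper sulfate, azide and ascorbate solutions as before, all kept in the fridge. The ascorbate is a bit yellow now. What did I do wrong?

Your ascorbate has almost certainly oxidized. It reduces the copper to the Cu(I) that drives the click reaction, and it goes off in solution even in the fridge, turning yellow as it does. The blank spare coverslip points to the staining, so your cells and EdU pulse were probably fine.

Make fresh 100 mM sodium ascorbate, about 20 mg in 1 ml of water, from white or nearly white powder. Use your previous recipe, or a typical mix of 1 to 2 mM copper sulfate, 5 µM azide and 10 mM ascorbate in PBS. Add the ascorbate last, apply within 15 minutes, and incubate for 30 minutes at room temperature in the dark.

You can probably rescue yesterday's coverslips, since the unreacted EdU is still there. If they're mounted, soak them off in PBS, wash well and click again. Try the spare from the good batch first, where about a third of the nuclei should light up.

If it stays dark, check the microscope settings with last month's stained slide, then try a new azide aliquot and fresh buffer without EDTA or sodium azide, both of which interfere. Copper sulfate rarely goes bad.

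From now on, make ascorbate on the day or freeze single-use aliquots at -20 °C, and discard any that turn yellow.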